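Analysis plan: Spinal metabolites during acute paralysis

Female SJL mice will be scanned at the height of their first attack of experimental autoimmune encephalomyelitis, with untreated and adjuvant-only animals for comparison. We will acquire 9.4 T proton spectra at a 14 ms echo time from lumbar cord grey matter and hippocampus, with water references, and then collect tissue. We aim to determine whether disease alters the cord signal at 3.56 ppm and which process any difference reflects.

Glycine/creatine will be the primary outcome. Glycine appears to provide most of this signal in lumbar grey matter, so the customary myo-inositol label could misidentify a change. Every primary fit will therefore use a sequence-matched basis with both metabolites and extend to 4.2 ppm.

Voxel placement will be held constant, and spectra with water linewidths over 28 Hz will be excluded. Ratios will be compared once creatine is shown to be stable against water. For each metabolite and group, we will state how many animals have Cramér-Rao bounds within 15%. Myo-inositol may fail in most, in which case we will draw no conclusion about its change.

Because support for the assignment is narrow, we will test it. Dropping glycine should clearly worsen residuals at 3.45–3.65 ppm in cord alone. Phantoms and several 30 ms scans will check that signal remains when myo-inositol is suppressed.

Elevated glycine will be interpreted as altered amino acid metabolism accompanying neuroinflammation. Attribution to myo-inositol will require increases in its other resonances. Gliosis will be judged separately, from astrocyte and microglial staining.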